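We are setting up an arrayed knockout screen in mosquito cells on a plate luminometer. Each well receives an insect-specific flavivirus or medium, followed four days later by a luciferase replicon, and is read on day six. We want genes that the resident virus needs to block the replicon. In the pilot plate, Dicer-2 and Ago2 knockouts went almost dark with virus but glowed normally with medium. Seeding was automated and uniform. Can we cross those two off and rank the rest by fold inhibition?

Keep both genes as unresolved. A luminometer gives the same low reading whether cells are blocking a replicon or dying. These knockouts disable antiviral RNA interference, which can let an otherwise mild virus become destructive. Even if the real block had vanished, the wells could still go dark. Uniform dispensing and bright medium controls cannot reveal injury that requires infection and takes days to appear.

Build a sister plate containing every knockout with and without the first virus, omitting the replicon. Inspect it daily and run a viability assay on day six. For each knockout, compute 100 × infected viability signal / mock viability signal. Plot that against inhibition, calculated as log10(replicon-only light / pre-infected light), and mark readings near background.

Rank only knockouts whose viability is comparable to that of infected control cells. Dividing luminescence by viability will not reliably rescue the others, because surviving cells may also be poor hosts. Evidence for this damage comes from few viruses, so let your sister plate establish its size and timing.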